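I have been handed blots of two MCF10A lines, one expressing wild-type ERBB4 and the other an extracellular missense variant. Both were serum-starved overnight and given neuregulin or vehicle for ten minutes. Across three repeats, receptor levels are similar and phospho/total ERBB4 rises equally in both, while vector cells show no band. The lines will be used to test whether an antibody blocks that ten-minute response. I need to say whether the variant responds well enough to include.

Does the match with wild type hide anything that matters here? It would if I were deciding whether this variant is activating. A receptor that drives growth over days can look ordinary after overnight starvation and a brief dose of ligand. For that question I would measure phosphorylation after eight days without EGF in serum-containing medium, with and without neuregulin.

But the antibody experiment measures the ten-minute response itself. These blots were made under the very conditions in which the lines will be used, and nobody is inferring long-term behaviour from them. The usual reading is right, and an eight-day culture would not change the decision.

I will confirm that the bands are unsaturated, divide phospho-ERBB4 by total ERBB4 in each lane, and tabulate neuregulin against vehicle for each repeat. Provided the exposures are sound, both lines go forward on the existing schedule. My note will read: "The variant responds comparably to wild type after ten minutes of neuregulin and is suitable for the blocking experiment."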